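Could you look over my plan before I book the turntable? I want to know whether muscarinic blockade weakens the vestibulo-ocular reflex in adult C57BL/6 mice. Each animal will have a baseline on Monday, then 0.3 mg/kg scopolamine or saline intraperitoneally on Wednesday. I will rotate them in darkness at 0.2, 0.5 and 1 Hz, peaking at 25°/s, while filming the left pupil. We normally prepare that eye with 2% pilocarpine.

The change that matters most is the eye preparation. Your injection blocks the very receptors through which pilocarpine constricts the pupil, so on Wednesday the treated mice may have pupils too large to follow. A stronger solution or carbachol would still compete at those receptors while raising the risk of systemic effects. You also need to reduce the adrenergic pull on the dilator, which brimonidine does by curbing noradrenaline release.

Order Combigan, which contains brimonidine 0.2% and timolol 0.5%. Use it with pilocarpine in every mouse on both days. Reserving it for the scopolamine sessions would leave you unable to separate the injection's effect from that of the drops.

Start with a few scopolamine-treated animals in the dark, because the amounts and timing are not validated. As you inject, place 1–2 μL of Combigan on the left eye. After five minutes, apply a similar volume of your pilocarpine. Blot the surplus after each, then allow about 15 minutes before recording. Settle on the least that keeps tracking stable, and try to be done by 90 minutes after injection. Support for the combination is practical experience without comparative pupil measurements, so check pilocarpine alone in this pilot too.

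Run both preparations in saline-injected mice as well. Brimonidine sedation could depress the reflex, and timolol can slow the heart, so keep watch on alertness and body temperature.

In the main experiment, save pupil diameters and adjust your calibration for them, since the groups may still differ. Calculate gain as eye amplitude over table amplitude, expecting controls to lie around 0.5–0.9. Scopolamine may remove about half the gain, with the largest loss at your slowest frequency, so don't reject clean traces for being small. Finally, keep both groups on the same timetable, as repeat testing can itself cost about a tenth.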